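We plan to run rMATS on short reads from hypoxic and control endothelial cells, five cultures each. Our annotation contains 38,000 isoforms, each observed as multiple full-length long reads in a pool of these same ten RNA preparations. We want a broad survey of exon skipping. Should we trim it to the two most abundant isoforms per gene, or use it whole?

A large catalogue defining what gets tested invites the question of whether its entries are really in the sample. When they aren't, an absent entry can be declared changed, probably through signal shared with a present one. In rMATS, unexpressed isoforms can add both real and nonexistent events to the significant list. A strict P cutoff lets some nonexistent ones through, which is why both paths normally need verifying.

That problem requires absent isoforms, however, and each of yours has been seen end to end in this very RNA. The annotated paths already have their evidence, including any made only under hypoxia.

Use the whole annotation. Trimming would discard real minor isoforms and cost you real events. Run the ten libraries normally, and apply your usual false discovery rate and inclusion thresholds.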